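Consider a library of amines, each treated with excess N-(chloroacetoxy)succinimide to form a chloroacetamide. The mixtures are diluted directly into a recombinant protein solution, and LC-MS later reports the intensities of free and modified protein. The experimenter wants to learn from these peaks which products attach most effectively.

These peaks arise only from protein that remains detectable after exposure to the whole mixture. With free intensity U and single-adduct intensity A, fractional labelling is A/(U + A).

Two things can spoil this ratio. First, leftover ester adds 76 Da per acylation. For nominal fragment concentration C, ester equivalents E and conversion f, at most C(E − f) remains. At 50 µM and two equivalents, that is 50–100 µM.

Second, the obvious remedy, hydroxylamine, can drive U + A into the noise, making the ratio meaningless. No established mechanism predicts which proteins suffer, and close homologues can differ.

Both effects must therefore be measured for each protein beforehand, under assay conditions. Comparing absolute signal in hydroxylamine and DMSO isolates the quencher's cost. Comparing quenched and unquenched amine-free reactions shows its benefit.

It follows that you quench only when signal survives. Otherwise, omit quenching if the blank stays largely unmodified, or else lower the ester or purify. Because other reactive species remain, include reagent-only wells, exclude multiple additions and confirm hits using pure compounds.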